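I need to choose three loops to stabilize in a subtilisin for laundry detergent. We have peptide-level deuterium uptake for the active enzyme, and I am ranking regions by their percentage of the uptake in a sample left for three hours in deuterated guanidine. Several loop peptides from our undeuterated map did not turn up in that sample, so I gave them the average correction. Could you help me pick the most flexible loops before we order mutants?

Hold the order, because back-exchange varies between peptides and averaging could scramble your ranking. Subtilisin may have digested those loops while unfolding, which no quench adjustment can undo.

Remake the sample twice, once with solvent alone and once with saturating active-site inhibitor, verifying inactivity before adding denaturant. Normalize rescued peptides against the inhibited version. Covalent inhibition can conceal the catalytic peptide, so look for that in the solvent version.

This behavior rests on thin evidence from another protease, and rescue by inhibitor is your test. Then rank again, listing peptides that still lack a control separately as uncorrected.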